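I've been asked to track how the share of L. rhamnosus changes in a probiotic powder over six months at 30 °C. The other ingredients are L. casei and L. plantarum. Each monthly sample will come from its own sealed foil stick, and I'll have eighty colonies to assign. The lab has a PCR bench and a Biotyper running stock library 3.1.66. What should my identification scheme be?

Moisture from repeated opening would be the usual fear in a storage test, but separate sealed sticks remove it.

I'm really estimating a proportion by sorting similar things into bins. If the sorter loses members of one bin to another and sends none back, the proportion is biased, however many I count. Library matching can behave that way, probably when profiles are close and sample quality varies.

Direct spotting is the practical sorter for this many colonies, and L. rhamnosus is the bin known to leak. Perhaps a quarter could come out as L. zeae, although that figure is loosely established. Dropping those would lower its share, and adding them to L. casei would also inflate that one. If smear quality matters, a bad month at the bench might even resemble die-off.

My working rule, then, is that L. zeae at 1.7–2.0, from a probiotic spotted directly on this library, most likely means L. rhamnosus. I can't rely on its thirteen references to catch it.

I'll spot everything and keep a patch plate. Weak isolates get respotted with 70% formic acid, which may help. Weak L. zeae calls go first to L. rhamnosus PCR, with primers excluding L. zeae and L. casei. Those two and L. paracasei will be my negative controls, and L. rhamnosus my positive. Once an independent assay agrees, I'll add the positives to that month's L. rhamnosus count.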